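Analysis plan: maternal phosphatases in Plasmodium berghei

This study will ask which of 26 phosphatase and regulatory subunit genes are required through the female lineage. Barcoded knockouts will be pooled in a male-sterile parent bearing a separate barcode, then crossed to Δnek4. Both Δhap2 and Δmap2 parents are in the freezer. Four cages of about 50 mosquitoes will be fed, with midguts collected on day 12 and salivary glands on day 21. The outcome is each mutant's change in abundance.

Choice of parent. We will use Δhap2. A mutation known for blocking males can also act after fertilization, and Δmap2 is expected to give a reduced, unstable barcode share in oocysts and sporozoites while looking sound in blood. Blood checks alone therefore cannot qualify a parent. Because support for this preference is narrow, a pilot cross will run through gland dissection before the main feeds.

Acceptance rule. Blood will be taken from day 5 after transfection, once selection has removed parasites without a target barcode. Every sample will be scored as B/(B + T), where B is background reads and T is all target reads. Both mosquito stages must remain near 50%, with scatter comparable to blood. A decline or erratic values will prompt a change of parent.

Gene effects. Each target's reads will be divided by T and compared with the same frequency in that cage's blood meal. Mutants starting below about 1% will be flagged as unreliable. Known transmission-defective controls must be depleted, and candidates will be retested as clones.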